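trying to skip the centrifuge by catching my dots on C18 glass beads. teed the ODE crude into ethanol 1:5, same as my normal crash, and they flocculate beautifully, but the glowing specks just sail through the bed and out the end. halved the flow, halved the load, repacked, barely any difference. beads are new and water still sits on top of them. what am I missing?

The beautiful flocculation is probably the problem, so load with methanol instead. Ethanol takes up much of the ODE and leaves flocs that don't stick to C18 on their own and follow the liquid through the gaps. Methanol barely mixes with ODE, so the oil wets the beads and holds the dots in a film. That fits flow, load and packing making no difference, and your water test suggests the coating is fine.

Wetting depends on your ligands (oleylamine helps), so first shake a little crude with beads and methanol, about 0.1 mL of crude per mL of beads, and look under UV. You want glowing, coated beads with no loose flocs or floating droplets.

Then condition the bed with methanol and tee the crude into methanol, starting at about 2 mL of crude per 24 mL of bed. Keep the glowing band within three quarters of the bed, since solid beads have little surface area. If specks still escape, look at a drop of effluent under a microscope. If they are round and merge, they are oil, so recheck wetting and load less.

Once the dots hold, wash with about two elution volumes of methanol, one being the volume that flushes a dye pulse completely through. Only then use ethanol, about half an elution volume, to pull out more ODE and ligand, and shorten that wash if glow escapes. Elute with toluene or hexane, pausing for a few minutes to let the dots redissolve.

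If you mainly want to lose the centrifuge, you can also keep your present crash, catch the flocs on Celite or a PTFE membrane, rinse with ethanol and dissolve them off with toluene. That will rescue your effluent too.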